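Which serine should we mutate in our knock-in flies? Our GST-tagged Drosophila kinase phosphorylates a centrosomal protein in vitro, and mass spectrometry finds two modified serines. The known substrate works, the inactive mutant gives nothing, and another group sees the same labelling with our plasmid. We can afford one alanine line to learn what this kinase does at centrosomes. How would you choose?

Confirm that untagged kinase modifies those serines before ordering either line. GST preparations can acquire extra substrates while handling known ones normally. An inactive mutant loses those activities too, and your colleagues share your tag.

Cut GST off half a batch, purify away tag and protease, and mock-treat the rest. Run both substrates together under matched, linear conditions, then compare each serine's signal divided by the known substrate's signal. Pursue a site whose ratio survives cleavage. If neither does, these data justify neither fly. Evidence for this artefact is narrow, but checking costs far less than a knock-in.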